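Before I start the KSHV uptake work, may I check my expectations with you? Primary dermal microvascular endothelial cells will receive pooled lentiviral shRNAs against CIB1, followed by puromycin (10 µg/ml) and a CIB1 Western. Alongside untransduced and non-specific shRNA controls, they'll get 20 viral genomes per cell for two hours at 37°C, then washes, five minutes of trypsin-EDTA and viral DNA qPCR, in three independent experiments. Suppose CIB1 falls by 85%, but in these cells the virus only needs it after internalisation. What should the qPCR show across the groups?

Let's follow the genome. Washing and trypsin remove most surface virus, so we count internalised DNA, whether it sits in an endosome or has reached the nucleus. A block after internalisation leaves that count intact.

Could stalled virus be destroyed faster in the knockdown, so that losses don't cancel between groups? We would need about half the genomes to disappear to shift the qPCR by one cycle. With continuous uptake for only two hours, capsid-protected DNA and a short amplicon, that is unlikely.

The pool also has potential off-targets that the non-specific shRNA doesn't share. To matter, one would have to substantially deplete a limiting receptor or entry signal, and nothing here suggests that. We would pursue individual hairpins and rescue if uptake unexpectedly fell. Transduction and puromycin stress are shared with the non-specific control, making it our best comparator.

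We should therefore expect about the same viral DNA per cell in all three groups, normalised to a host gene, with the knockdown near 100% of control despite losing 85% of its CIB1. The later requirement would show up in a downstream assay, such as nuclear delivery or viral gene expression.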